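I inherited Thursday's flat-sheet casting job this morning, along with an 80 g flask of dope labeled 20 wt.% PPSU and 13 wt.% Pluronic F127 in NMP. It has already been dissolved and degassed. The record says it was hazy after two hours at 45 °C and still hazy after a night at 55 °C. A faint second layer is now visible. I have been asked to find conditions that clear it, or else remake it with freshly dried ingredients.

My first impulse is to try 70 °C, but which way does solubility run here? This blend demixes when heated. At our PPSU level, anything with 10–15 wt.% F127 is two-phase from 20 °C right up to boiling NMP, so another oven setting would waste a day. Dry ingredients would give haze too, which means I have no reason yet to blame water.

What I need is the freezer. I'll gently stir the layer back in at room temperature, seal the flask and leave it at about −16 °C. Gelling won't worry me. Overnight is only my guess, as there is no established duration, and I'll extend it before changing the recipe.

Afterward I'll allow a few hours for it to reach 20–25 °C, with the stopper in against condensation. It should then be transparent and smooth. That clarity will be metastable, lasting only because the phases are slow to separate again, so I must cast straight away with unheated tools, however viscous it feels. I'll run a spare vial ahead of Thursday and time any returning cloudiness.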